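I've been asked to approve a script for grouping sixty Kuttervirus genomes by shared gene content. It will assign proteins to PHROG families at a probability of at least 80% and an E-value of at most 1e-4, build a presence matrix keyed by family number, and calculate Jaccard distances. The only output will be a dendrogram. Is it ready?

This trusts database matches, and good matches can carry bad names. I may well have one here: phrog_800 is "terminase small subunit" in the September 2021 release, but probably encodes a deoxynucleoside kinase. It duplicates a role filled by a distant gene, has nucleotide metabolism neighbours and matches kinase structures, which together justify overriding the label at any score.

To do harm, though, a name must enter the analysis. My columns are family numbers, and membership is just what the search tests. Renaming every family would leave each distance unchanged. I'll approve the script and run it as written.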